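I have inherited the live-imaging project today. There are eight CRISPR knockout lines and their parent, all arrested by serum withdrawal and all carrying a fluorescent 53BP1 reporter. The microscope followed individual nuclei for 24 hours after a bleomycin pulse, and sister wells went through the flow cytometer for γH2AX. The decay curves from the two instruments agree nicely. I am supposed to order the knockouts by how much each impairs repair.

What do these curves actually follow? One tracks a protein leaving chromatin, and the other tracks loss of a phosphate mark that helps hold it there. I have two instruments watching one signaling pathway. If a knockout cannot sustain that signal, both curves will fall with the DNA still broken, and I could place my worst line among the best.

So I need to measure the DNA itself in all nine lines. Following up only the slow ones would miss exactly that error.

I'll set up neutral comets before the pulse, at washout and a day later, with vehicle controls, on three separate occasions. The dose must give clear tails without saturation, and I'll repeat the imaging at that dose. With apoptotic cells scored apart, E(t) is treated minus control mean tail moment. E(24) sets my order, and E(24)/E(0) gives the fraction left.

I don't know how often signaling misleads like this, and no general factor can correct the curves. Until the comets are scored, my plots will say "signal clearance."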